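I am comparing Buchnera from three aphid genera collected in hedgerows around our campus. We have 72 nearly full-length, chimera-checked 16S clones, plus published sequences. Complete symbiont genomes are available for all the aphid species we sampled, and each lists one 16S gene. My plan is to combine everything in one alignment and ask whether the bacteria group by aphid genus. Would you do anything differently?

Your plan is sound. A combined tree can mislead when cells carry several divergent 16S copies, because clones may cluster by copy type and make one symbiont appear to be several. Your Buchnera have a single copy per genome, so this cannot happen, and sorting by type is unnecessary.

Align the clones and published sequences with an outgroup, infer the phylogeny under GTR with gamma-distributed rates, and run 1,000 bootstraps. Then map aphid genus onto the tips, giving most weight to supported clades that span several colonies and hold across inference methods.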